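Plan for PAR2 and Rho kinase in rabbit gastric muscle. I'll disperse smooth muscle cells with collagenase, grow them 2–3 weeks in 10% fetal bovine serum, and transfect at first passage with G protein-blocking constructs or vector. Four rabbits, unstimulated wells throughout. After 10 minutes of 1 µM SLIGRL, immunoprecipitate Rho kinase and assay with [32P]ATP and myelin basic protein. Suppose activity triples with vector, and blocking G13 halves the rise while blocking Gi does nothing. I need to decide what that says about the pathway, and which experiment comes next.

Your cells will have spent weeks in serum, which reduces contractile proteins and can alter receptor abundance. To overturn your reading, though, culture would have to create a PAR2–G13 connection absent from native muscle. That is unlikely, because G13, RhoA and Rho kinase form a standard pathway in differentiated smooth muscle. Culture is more likely to change the response's size or the balance between routes, and all your groups share that history.

The more relevant uncertainty is incomplete blockade. Going from threefold to twofold could mean that G13 carries half the signal, or that it carries all of it and only half the cells are effectively blocked. Both are realistic with transient transfection of primary cells. Likewise, the negative Gi result depends on that construct working, although it usefully argues against general suppression by the constructs.

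I would conclude that PAR2 activates Rho kinase in these cells at least partly through G13, with no evident Gi contribution. Next, compare vector, G13 blockade, Gq blockade and both together, keeping total DNA constant and measuring transfection efficiency. Gq is the best candidate for the remainder because PAR2 couples to it and it can activate RhoA. If the combination nearly abolishes the rise, you have two inputs. If Gq blockade adds nothing, look at G12 or incomplete G13 inhibition. Confirming Y-27632-sensitive MYPT1 phosphorylation after SLIGRL in freshly dispersed cells would then extend the finding towards native muscle.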